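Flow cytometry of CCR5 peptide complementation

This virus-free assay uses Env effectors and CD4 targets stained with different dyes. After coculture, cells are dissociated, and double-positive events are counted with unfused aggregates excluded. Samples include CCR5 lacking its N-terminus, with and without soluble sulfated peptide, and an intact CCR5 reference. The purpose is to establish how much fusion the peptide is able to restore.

Samples incubated directly at 37°C can understate restorable fusion severalfold.

1. Include 200 μM peptide from the moment of mixing. Truncated CCR5 apparently engages slowly and only with peptide bound, so late addition loses the advantage.
2. Hold for two hours at the warmest nonfusing temperature, around 27°C. Reserve 18°C for intact CCR5, because the truncated form engages poorly there.
3. Warm to 37°C for two hours, retaining peptide, to complete fusion.
4. Check the gain against unheld and late-peptide samples, since the timing evidence covers just one Env.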